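High-resolution mass spectrometry is meant to assign a formula to each peak from dissolved organic matter. Ions of almost equal mass merge, however, so a symmetrical peak credited to a sulfur compound may include others containing phosphorus or chlorine.

Magnetic resonance spectroscopy identifies tissue metabolites by frequency. In mouse lumbar spinal cord, the peak conventionally called myo-inositol is probably mostly glycine, which resonates at nearly the same position, so its area can overstate myo-inositol. In both methods, the expected substance inherits its neighbours' signal.

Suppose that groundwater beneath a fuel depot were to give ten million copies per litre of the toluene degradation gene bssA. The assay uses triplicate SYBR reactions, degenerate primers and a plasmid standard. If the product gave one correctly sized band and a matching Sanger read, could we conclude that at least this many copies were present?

Here too, a total is assigned largely by position, with band length replacing mass or frequency. The hidden contributors would be unrelated genes amplified by the broad primers, all of which SYBR counts. Sanger sequencing can miss them because each is rare, even when most distinct sequences cannot be identified as bssA. The figure is therefore potentially inflated and is no safe minimum.

Report apparent copies until products from high, low and uncontaminated wells have been deep-sequenced and searched against a general database. Multiply each count by its target read fraction as a sensitivity check, and claim enrichment only if the excess over uncontaminated wells survives.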